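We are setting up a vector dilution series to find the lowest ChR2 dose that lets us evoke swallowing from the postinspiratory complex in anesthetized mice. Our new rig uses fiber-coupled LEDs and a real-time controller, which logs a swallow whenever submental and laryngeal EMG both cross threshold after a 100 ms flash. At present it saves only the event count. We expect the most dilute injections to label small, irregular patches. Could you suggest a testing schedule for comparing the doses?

Save the full waveforms and have the controller measure which channel peaks first. Sparse, uneven expression can produce clear bursts in both muscle groups with the laryngeal peak leading, which is the reverse of a swallow. Your detector would accept these, and an inadequate dose could look effective.

1. Give each mouse water to record its normal sequence. If it does not swallow, check whether anesthesia is too deep.
2. Replace the single flash length with five, such as 40, 80, 120, 160 and 200 ms, delivered 25 times each. Monitor breathing and spread flashes over the cycle. Swallows come most readily in inspiration and early postinspiration, so late expiratory failures tell you little.
3. Calculate lag = laryngeal peak time − submental peak time.
4. Log whether activity persists after short flashes. Regress burst duration on flash duration separately for every animal and response pattern.
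5. Give the software four outputs. "Swallow" requires a positive lag, persistence after short flashes, and a nearly flat slope. "Atypical mixed" requires clear bursts on both channels, a negative lag, and activity that is confined to the flash and lengthens with it. "Laryngeal activation" also tracks the flash but is predominantly laryngeal. "No response" covers silent trials. Send borderline cases for manual review, since laryngeal activation can include some submental signal.
6. Verify that the timing rules accept the water swallows. Do not demand equal size, because real light-evoked swallows may be a third shorter with roughly half the submental amplitude.
7. Count labeled neurons per side, blind to the recordings, and relate response type to total and asymmetry.

Choose the dose using true swallows alone, and list atypical animals separately. Evidence for the reversed pattern is thin, supplies no cell count cutoff, and does not separate low numbers from imbalance. Lighting one side versus both in your well-transfected mice would help distinguish those causes.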